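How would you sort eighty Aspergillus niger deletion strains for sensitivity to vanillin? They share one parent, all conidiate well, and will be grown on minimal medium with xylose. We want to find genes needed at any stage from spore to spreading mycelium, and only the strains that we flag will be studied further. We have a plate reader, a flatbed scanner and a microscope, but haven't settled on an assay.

Best answer: Your first pass is also a final rejection, and the trait you want spans several stages of life. In any screen built that way, false positives get caught in follow-up, while false negatives vanish for good. An assay that samples only one stage can therefore shorten your list without giving any sign of it.

The tempting choice is the plate reader, which could lose you genes that matter to a spreading colony. In Neurospora crassa, certain deletions suffer on furfural agar yet pass for wild type in liquid wells. That finding is narrow and unexplained, and I don't know that it holds for Aspergillus with vanillin. Running the formats side by side should tell you.

Use both, and reject nothing on optical density alone. First run a vanillin series with the parent in each format, and pick one moderate and one strong dose. Read liquid cultures every 15 minutes, scoring lag and endpoint inhibition separately, since area under the curve mixes them. On agar, spot equal inocula in three independent replicates and scan for several days, recording when growth starts and how fast the radius then increases. Express everything relative to the strain's own untreated growth, and set cutoffs from the scatter among parent replicates. Keep anything reproducibly sensitive on any measure in either format, then use the microscope to count germinated conidia in those strains and see whether the trouble begins early.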